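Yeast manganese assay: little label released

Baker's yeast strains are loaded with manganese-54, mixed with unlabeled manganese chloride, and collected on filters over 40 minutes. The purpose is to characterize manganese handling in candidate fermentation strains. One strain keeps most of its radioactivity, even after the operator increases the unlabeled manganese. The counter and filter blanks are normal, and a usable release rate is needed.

Possible cause: The added manganese may be overloading this strain. Excess metal can inhibit cells and dilute internal tracer, so raising the chase further may slow release. This behavior has only limited support, from zinc in bacteria, and needs confirming in yeast, which also stores manganese in vacuoles.

Check: Measure the strain's own growth IC50. Run several chases from about one tenth of that value upward, all greatly exceeding the tracer. Assay total cellular manganese by ICP-MS before and after, since counting misses unlabeled metal.

Remedy: If release slows as manganese content soars, reduce the dose. Do not record an export defect on that basis.

Calculation: Fit C(t) = C0 × exp(−kt), giving the initial rate k × C0. Verify C0 against the measured load, and compare k and fractional retention with an unchased sample. Tracer uptake continues at a fraction (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer and U the chase. If this is large, report net release and try a parallel EDTA chase instead of adding more manganese.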